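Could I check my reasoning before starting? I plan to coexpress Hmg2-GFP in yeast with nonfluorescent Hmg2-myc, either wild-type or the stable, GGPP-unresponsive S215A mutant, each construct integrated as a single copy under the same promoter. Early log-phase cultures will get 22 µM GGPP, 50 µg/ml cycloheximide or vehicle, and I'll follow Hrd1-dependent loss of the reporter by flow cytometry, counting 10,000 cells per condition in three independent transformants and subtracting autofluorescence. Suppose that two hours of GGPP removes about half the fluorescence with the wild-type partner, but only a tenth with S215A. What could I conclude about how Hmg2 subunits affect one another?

You could conclude that S215A acts in trans, making wild-type Hmg2-GFP largely resistant to GGPP-induced degradation. That supports the idea that subunits respond together within a multimer.

Only the reporter fluoresces, so the drop from 50% to 10% loss reflects a change in a protein whose own sequence is unaltered. Could a stable partner simply be swamping the Hrd1 pathway? It would have to occupy the machinery much more than the wild-type partner does. But both are single copies under the same promoter, and although S215A may accumulate somewhat more, it is stable because it fails to adopt the form that Hrd1 recognizes. The wild-type partner is the one competing for degradation after GGPP addition, and the reporter disappears perfectly well alongside it. Overload is therefore an unlikely explanation.

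Your vehicle samples set the baseline, cycloheximide shows basal turnover, and a fivefold difference across three transformants is well within what flow cytometry resolves. Hmg2 self-associates, so the simplest interpretation is that an unresponsive subunit restrains its wild-type neighbours from misfolding in response to GGPP.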